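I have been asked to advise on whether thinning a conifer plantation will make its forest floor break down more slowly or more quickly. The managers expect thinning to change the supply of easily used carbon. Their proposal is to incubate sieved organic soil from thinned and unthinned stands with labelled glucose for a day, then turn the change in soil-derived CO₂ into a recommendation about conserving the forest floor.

My advice would rest on native CO₂ tracking breakdown, and it might not. With a big glucose pulse, spruce organic soil respires less native carbon that day while mineralising several times more nitrogen. I should look for that here.

For each stand type I need water, a realistic dose and a high dose in triplicate, with doses clearly stated as glucose or carbon. One way to do it is with a gas set and three extraction sets, holding 10 g moist soil per jar at 20 °C. I'll add 1.0 mL of water or 6.0 atom% ¹³C-glucose, then 0.5 mL of 99 atom% ¹⁵NH₄Cl to give 3.2 mg N per kg everywhere.

At 0, 4 and 24 hours I'll read CO₂ and its ¹³C, and shake one extraction set for an hour in 50 mL of 1 M KCl per jar. After filtering, I'll diffuse ammonium onto acid traps with 0.2 g MgO, shaking for about 72 hours, and measure its amount and ¹⁵N. It must not run too low to measure.

Native CO₂ is total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control), using the atom% ¹³C of the sugar and respired gas. Gross mineralisation is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), using ammonium-N per soil mass M, ¹⁵N atom% excess E and time t. That assumes constant rates and no label returning, so I'll stop at a day.

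If the fluxes split, I lean towards microbes extracting nitrogen from organic matter. Faster protein depolymerisation would strengthen that view. Unchanged depolymerisation with falling biomass nitrogen would move me towards microbes recycling their own. Agreement between the fluxes at realistic doses would ease my worry, though rooted soil over longer periods needs its own check.

I'll run the pilot first. If it shows opposing responses, I'll try reporting each as amended minus control and make no thinning recommendation from them until biomass nitrogen and breakdown are measured.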